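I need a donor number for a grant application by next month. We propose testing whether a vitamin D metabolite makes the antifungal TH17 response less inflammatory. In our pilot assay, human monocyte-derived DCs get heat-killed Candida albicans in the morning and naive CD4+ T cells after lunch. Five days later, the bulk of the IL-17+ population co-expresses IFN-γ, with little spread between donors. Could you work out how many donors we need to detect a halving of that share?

Check the baseline before calculating power from it. Your T cells arrive many hours before dectin-1 signaling yields active TGF-β, which holds IFN-γ down. Longer priming alone might shrink co-producers to around a fifth, exceeding your proposed drug effect.

Run a pilot with unstimulated, 3 h and 48 h DCs from the same people, followed by five days at 1:1 with naive cells and restimulation. Ask whether active TGF-β1 (20 ng/ml) lowers co-production after short priming, and whether blocking its receptor II (5 µg/ml antibody) raises it after long priming. Evidence for the exact interval is sparse, so verify it with a reporter-cell time course of active TGF-β that includes T cell addition.

Define the endpoint as double positives over all IL-17+ cells, and track total IL-17+ frequency separately. If the phenotype reverses, adopt the 48 h baseline and pilot vehicle against metabolite there. For a paired power calculation, use half that baseline as the target difference and the standard deviation of within-donor differences as the spread. Specify the priming time in the aim.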